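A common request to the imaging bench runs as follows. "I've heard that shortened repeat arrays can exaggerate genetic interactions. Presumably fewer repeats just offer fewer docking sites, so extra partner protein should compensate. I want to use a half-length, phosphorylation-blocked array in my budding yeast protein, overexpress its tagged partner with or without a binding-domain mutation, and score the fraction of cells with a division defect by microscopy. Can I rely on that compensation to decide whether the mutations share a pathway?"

Do not base the design on that explanation. Loss of docking sites is possible, but how array length acts is unknown, so overexpression cannot be assumed to undo it. It would also add another perturbation.

The effect itself is established for fission yeast Spt5-T1A with TAP-tagged Prf1-R227A in an ade6 trans-silencing reporter. Going from eighteen repeats to seven turns apparent epistasis into strong synergy. For another protein, organism and readout, treat this as grounds for checking length directly.

1. Synthesize the array at its natural repeat number, substitute every repeat, and integrate it at the endogenous locus. Keep the partner at normal expression. This step matters most, because it removes shortening whatever the mechanism.

2. Prepare wild type, both singles and the double together. A normal-looking short control cannot replace this set, since shortening may show itself only in combination.

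3. Combine the tagged wild-type partner with each array. Otherwise a defect caused by the tag could be credited to the binding mutation.

4. If you use the half-length array, give it the same controls, including the partner mutant on the short, unsubstituted array. This reveals whether any synergy needs the phosphorylation block at all. Do not substitute a complete array deletion, which can behave differently from shortening.

5. Score about 1,000 cells per genotype in each of three or four replicates, using fixed criteria, and report uncertainty. Small defect frequencies can make additivity hard to exclude.

6. Compare the double with both expectations. Given negligible background and single-mutant fractions a and b, these are a + b − ab for independence and approximately max(a, b) for epistasis.

7. Consult binding evidence and another phenotype. Epistasis supports a shared pathway, but synergy is not proof of two, because weakened components of one pathway can enhance each other.

Leave out the overexpression, and draw the pathway conclusion from the native-length strains.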